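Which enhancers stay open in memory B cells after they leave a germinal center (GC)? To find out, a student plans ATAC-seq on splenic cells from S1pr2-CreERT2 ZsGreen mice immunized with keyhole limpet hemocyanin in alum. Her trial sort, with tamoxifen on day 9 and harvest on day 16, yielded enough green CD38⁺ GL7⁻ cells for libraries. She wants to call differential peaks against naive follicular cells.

Split the green memory cells by division history before making libraries. The reason follows from how a bulk peak arises:

Observed accessibility ≈ f × GC-derived accessibility + (1 − f) × GC-independent accessibility.

Here f, the GC-derived share, may be only one-half, since this driver also marks activated cells that bypass GCs throughout the response. GC-specific peaks shrink, and peaks from the other lineage get credited to GCs. Postponing tamoxifen barely changes f, and antigen selection can lower it. Isotype selection raises it but sacrifices the unswitched half of the target.

Because GC cells divide extensively, selecting for dilution of a labeled histone raises f while retaining unswitched cells. Add Vav-tTA and Col1a1-tetO-H2B-mCherry to the line. Inject 2 mg doxycycline intraperitoneally on day 6, then provide 1 g/L in water with 5% sucrose through day 12. Keep the other dates. Using each animal's GC and follicular cells as low and high standards, sequence mCherry-low memory, which is predominantly GC-derived, separately from mCherry-high memory.

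Reports on this separation are mixed, so first confirm that the low fraction carries more immunoglobulin mutations.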